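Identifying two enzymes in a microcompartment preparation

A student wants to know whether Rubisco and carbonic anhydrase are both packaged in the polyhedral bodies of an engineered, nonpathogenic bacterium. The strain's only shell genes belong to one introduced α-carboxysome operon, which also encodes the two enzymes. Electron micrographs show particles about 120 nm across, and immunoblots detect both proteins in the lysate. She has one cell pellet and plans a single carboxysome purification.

Parallel purifications are needed when cells make both α-carboxysomes and propanediol utilisation compartments, because the procedure for either can miss the other. This strain has the genes for only one kind of shell, so the single preparation is appropriate.

Sonicate the cells, remove debris, pellet the particles and separate them on a 10–50% sucrose gradient. Blot the fractions for shell protein and both enzymes, and examine the peak by electron microscopy. Enzymes that travel with intact shells, well clear of the soluble protein, are good candidates for encapsulated cargo.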